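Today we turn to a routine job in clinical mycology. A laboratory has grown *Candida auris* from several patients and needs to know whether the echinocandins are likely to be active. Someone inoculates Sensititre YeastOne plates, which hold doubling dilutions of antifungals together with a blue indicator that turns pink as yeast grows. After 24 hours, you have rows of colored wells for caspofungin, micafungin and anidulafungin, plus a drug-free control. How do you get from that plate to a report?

Start by confirming that the control has grown, and then look along the caspofungin row. If it changes color, take the first purple or blue well. Pink often returns at higher concentrations, and you can disregard that paradoxical effect.

Now for the step that matters most. If the whole row is pink, don't write "greater than 8" yet. The indicator tells you that cells are metabolizing, which they can do while their growth is inhibited. A sizable minority of wild-type isolates, so far seen in clade I, give a fully pink row. So do true *FKS1* mutants, and color won't tell you which you have.

Put the plate over a magnifying mirror and compare each well bottom with the control. Your MIC is the lowest concentration with about 50% less growth, however pink it looks. Write down that you used a growth endpoint. Call the result off-scale only when no well shows that reduction.

Next, read micafungin and anidulafungin by color, and do the same for fluconazole. Reading those drugs by growth makes more resistant isolates look susceptible.

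Then cross-check, because caspofungin should never decide resistance alone. If either micafungin or anidulafungin is above 0.25 mg/L, request *FKS1* sequencing or confirmatory testing. Waiting for the tentative CDC breakpoint of 4 mg/L could lose you roughly a third to a half of the mutants.

Finally, growth reading is subjective and off-label, so validate it. Gather sequenced mutants and wild types, including some with fully pink rows. Have two blinded readers record both endpoints, and run reference microdilution from the same suspension. Count false resistance and false susceptibility against both the reference and the genotype, since the reference also misses mutants. The evidence is narrow and has not been tied to patient outcomes, so treat 0.25 mg/L as a screening value.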